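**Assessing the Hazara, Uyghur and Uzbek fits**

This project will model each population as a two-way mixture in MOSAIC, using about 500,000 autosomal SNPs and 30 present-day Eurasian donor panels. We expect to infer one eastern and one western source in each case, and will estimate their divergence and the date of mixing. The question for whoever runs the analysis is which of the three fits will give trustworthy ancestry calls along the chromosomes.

1. **Rebuild the sources.** Allocate each segment to the ancestry with the highest probability, giving partial genomes a and b. Exclude a fit with barely any minor ancestry, because there is too little material to estimate Fst.

2. **Measure the distances.** Calculate Weir–Cockerham Fst, F, between the sources and for all 60 source–panel pairs. Use site-specific counts, since coverage of the partial genomes varies, and add up numerators and denominators before taking their ratio. Do not rank the fits by source Fst, which shows essentially no correlation with expected accuracy in real human MOSAIC analyses.

3. **Calculate Rst.** For each panel p, evaluate [F(a,p) − F(b,p)]² / (0.5 × [F(a,p) + F(b,p)]), then average the 30 terms. A panel at distances 0.02 and 0.08 would give 0.0036/0.05 = 0.072, while one at 0.05 from both would give zero. Rst thus reflects how differently the panels relate to the sources, and it follows expected accuracy better than source Fst does.

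4. **Calculate expected accuracy.** For haploid ancestry probabilities X at G positions, use E[r²] ≈ [ΣX² − (ΣX)²/G] / [ΣX − (ΣX)²/G], and average the eastern and western values. Rst cannot replace this number, as it explains only around a tenth of its variance. Allow for E[r²] exceeding true accuracy by an amount that shifts with Rst.

5. **Examine any comparatively low Rst.** There is no settled boundary, so use judgement. See whether one panel is the best match to both sources, and consider fewer sources, since the fit may have blurred them. Run GLOBETROTTER too, because MOSAIC dates at the lowest Rst can be much younger despite narrow intervals.

6. **Test the donors for that fit.** Simulate its event with the sources held out, so that the truth is known, and check whether Rst and true accuracy sink together as donors get poorer. If the panels are implicated, make closer donors your first attempt at a repair.

7. **Decide on steps 3 and 4 together.** These matter most. Tabulate source Fst as well, but approve each population on its Rst and E[r²].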